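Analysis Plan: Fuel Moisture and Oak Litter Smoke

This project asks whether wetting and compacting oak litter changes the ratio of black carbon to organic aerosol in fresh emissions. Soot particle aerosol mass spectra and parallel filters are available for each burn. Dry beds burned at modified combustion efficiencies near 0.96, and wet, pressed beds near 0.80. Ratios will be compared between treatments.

An efficiency of 0.80 marks the wet beds as smoldering, where probable laser charring of organics can inflate the summed carbon clusters roughly tenfold. That would distort the treatment effect.

We will therefore exclude C₅⁺, the leading contributor, and everything heavier in both treatments. Black carbon will equal the nitrate-equivalent C₁⁺–C₄⁺ signal divided by the product of collection efficiency and a matching four-ion relative ionization efficiency. Organic aerosol will come from identical laser-on windows. As supporting evidence is limited, we will test the ratios against thermal-optical analysis of our filters.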